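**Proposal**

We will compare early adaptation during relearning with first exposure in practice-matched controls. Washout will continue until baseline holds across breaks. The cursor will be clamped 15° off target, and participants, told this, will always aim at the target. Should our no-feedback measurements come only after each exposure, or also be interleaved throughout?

**Review**

Residual adaptation is the obvious concern, but your washout criterion answers it. Interleaved trials also bring to mind measurements that trust a silenced process to stay silent. In fly larvae, for instance, one nerve inexplicably glows despite a repressor and can be scored as an experimentally labelled axon. With ordinary rotations, aiming probably escapes a "stop aiming" cue, and its growth on reexposure can masquerade as implicit savings.

Such an escape requires a strategy to suppress. Your participants aim at the target on every trial and know that they cannot steer the cursor, so they have no compensating aim to carry into a probe.

You can safely interleave the trials for an early no-feedback measure, although hand angle on the clamped trials already tracks early learning. Place them identically in both groups and compare hand angles as usual.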